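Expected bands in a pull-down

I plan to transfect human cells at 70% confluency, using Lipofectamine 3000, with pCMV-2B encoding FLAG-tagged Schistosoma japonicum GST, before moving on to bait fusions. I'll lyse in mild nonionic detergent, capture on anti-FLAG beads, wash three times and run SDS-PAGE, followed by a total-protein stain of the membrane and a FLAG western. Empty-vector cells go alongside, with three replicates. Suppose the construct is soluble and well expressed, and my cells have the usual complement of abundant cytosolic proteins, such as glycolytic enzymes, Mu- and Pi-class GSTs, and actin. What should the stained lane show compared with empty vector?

Schistosoma japonicum GST is a dimer and a relative of the mammalian Mu class, which raises the question of whether it could pair with human GST subunits and carry them onto the beads. To give an obvious stained band, mixed dimers would have to make up an appreciable share of the captured protein. That is unlikely. GST subunits pair mainly with close relatives that have matching interfaces, and the parasite enzyme shares only roughly 40% of its sequence with human Mu GSTs and less with Pi. A well-expressed subunit also has plenty of identical partners, while existing host GSTs are already in stable dimers. Host GSTs do bind glutathione resin directly, but anti-FLAG beads offer them no such route.

You should therefore see one dominant extra band at roughly 27 to 30 kDa, depending on the linker, in all three replicates. This is the FLAG-GST monomer, since the dimer separates in SDS. The FLAG western should show a matching band that is absent from the empty-vector lane.

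The rest should look much the same in both lanes. Most actin, glycolytic enzymes and host GSTs will wash away, leaving faint background from proteins that stick to the beads or antibody. If you elute by boiling in reducing sample buffer, both lanes may also show antibody chains near 50 and 25 kDa. Eluting with FLAG peptide will keep the light chain from crowding your band.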